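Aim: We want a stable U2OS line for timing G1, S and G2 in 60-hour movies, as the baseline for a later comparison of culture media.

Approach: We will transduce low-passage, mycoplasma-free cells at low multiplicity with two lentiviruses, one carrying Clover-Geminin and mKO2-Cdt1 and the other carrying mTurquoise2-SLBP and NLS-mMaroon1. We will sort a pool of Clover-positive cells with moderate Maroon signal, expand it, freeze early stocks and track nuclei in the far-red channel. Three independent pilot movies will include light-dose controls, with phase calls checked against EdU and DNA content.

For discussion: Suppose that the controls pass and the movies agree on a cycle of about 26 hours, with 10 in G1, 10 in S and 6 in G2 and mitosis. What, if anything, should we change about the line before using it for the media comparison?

Sorting on Clover means collecting cells that are in S or G2 that day, so our pool will begin partly synchronized. That shouldn't amount to selecting an unusual kind of cell, since every cycling cell passes through those phases, and with our timings roughly half would qualify at any moment. A hundredfold expansion takes about seven divisions, over which ordinary variation in cycle length should erase most of the synchrony. The Clover and Maroon gates also cover one virus each, so we are selecting for both constructs.

Integration could disturb a growth gene, but at low multiplicity most sorted cells should carry one copy of each virus, and in a pool of thousands of founders any single insertion contributes very little. Cloning would make the brightness more uniform at the cost of tying our whole comparison to one cell's insertions and karyotype. Drift is more plausible, because a subpopulation gaining just 5 percent per generation nearly triples its ratio to the rest in twenty generations. Our early frozen stocks already give us a way around that.

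The Maroon marker will disperse when the nuclear envelope breaks down, which might tempt us to swap it for a histone fusion. However, that gap should last about an hour out of 26, and we are counting G2 and mitosis together. The dispersal even marks mitotic entry if we later want G2 alone. Serious light damage or reporters that misplace the start and end of S would matter more, but the light-dose, EdU and DNA controls will have addressed those.

A 60-hour movie could miss slow cycles, although cells born in the first 20 hours have at least 40 hours to finish, about one and a half times our typical cycle. A medium would have to slow growth considerably to use up that margin, and even then it would be a matter of recording length. Any small, constant burden from the reporters should be shared across media, and the 10, 10 and 6 hour split is plausible for U2OS.

We can be fairly confident that rebuilding would gain us nothing useful. We should keep the line as it is and go ahead with the media comparison from our early stocks.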